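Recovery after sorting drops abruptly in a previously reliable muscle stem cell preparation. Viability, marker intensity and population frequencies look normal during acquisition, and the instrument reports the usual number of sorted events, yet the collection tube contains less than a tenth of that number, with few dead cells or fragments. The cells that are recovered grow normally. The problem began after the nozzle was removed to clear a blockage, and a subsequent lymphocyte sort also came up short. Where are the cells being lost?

They are most likely going into the waste because the drop delay is wrong. Reseating the nozzle can shift the breakoff point, so the sorter identifies each cell correctly but charges a neighbouring, usually empty, droplet. The counter records sort decisions rather than arrivals, which explains the normal numbers. The short lymphocyte sort and healthy survivors also point to the instrument.

I'd check things in this order:

1. Recalibrate the drop delay. Let the stream stabilise for 20 to 30 minutes, set the breakoff, and run the calibration beads or automatic routine. Confirm that the loaded configuration matches the nozzle and pressure. An error of just one drop can remove nearly all your recovery.
2. If the delay won't calibrate or hold, suspect residual blockage, trapped air or a badly seated nozzle. Look for a wandering breakoff or fanning side streams. Clean the nozzle as the manufacturer directs, inspect or replace its seal, purge bubbles and recalibrate.
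3. If the delay is right and stable, check the side stream's aim. Droplets may be missing the tube or drying on its wall. Run a test sort, look for splashes or salt deposits, and aim into the collection liquid. Clean and dry the deflection plates with the voltage off.

The quickest way to separate these is to sort 100 fluorescent beads onto a slide before adjusting anything, then count them under a microscope. A compact puddle with few beads indicates wrong timing, scattered droplets indicate an unstable stream, and a full count suggests the problem is aim at the tube. After correction, you should recover roughly 90 or more. If you don't, try a spare nozzle, then call the engineer.

Before risking another muscle preparation, confirm recovery by sorting and counting lymphocytes in your usual tubes, and make a delay check routine whenever the nozzle comes out.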